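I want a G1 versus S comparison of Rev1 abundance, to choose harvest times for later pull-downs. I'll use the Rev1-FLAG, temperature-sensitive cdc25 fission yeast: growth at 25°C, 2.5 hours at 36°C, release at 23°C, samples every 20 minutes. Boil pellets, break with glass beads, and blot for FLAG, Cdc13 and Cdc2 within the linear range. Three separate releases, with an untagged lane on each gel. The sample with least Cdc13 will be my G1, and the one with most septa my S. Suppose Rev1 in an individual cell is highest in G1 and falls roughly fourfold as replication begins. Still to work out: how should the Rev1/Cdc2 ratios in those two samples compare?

Let's follow Rev1 from the release. Our cells leave G2, destroy Cdc13 at anaphase, pass through a short G1 and replicate at about the time they septate. Could the Cdc13 minimum already be S phase? Cdc13 stays low into early S, so some overlap is likely. To erase the difference, though, both samples would need similar fractions of G1 cells. Cdc13 destruction precedes septation, and 23°C stretches that interval, so 20-minute sampling should catch more unreplicated cells at the trough than at peak septation.

Next we take Rev1 into the tube. Boiling limits proteolysis, but denatured protein could stay with the debris, so we solubilise in SDS before spinning. Any remaining loss would have to differ severalfold between samples to cancel the signal, which is unlikely. Cdc2 abundance is steady through the cycle, giving us a sound denominator.

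We should therefore see a higher Rev1/Cdc2 ratio in the least-Cdc13 sample, at a rough estimate two- to threefold, because mixed stages dilute the fourfold single-cell change. The two samples may be neighbours, and if they coincide in one release, we sample that window every ten minutes. We can harvest at the Cdc13 trough for Rev1-rich pull-downs and at peak septation for S.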